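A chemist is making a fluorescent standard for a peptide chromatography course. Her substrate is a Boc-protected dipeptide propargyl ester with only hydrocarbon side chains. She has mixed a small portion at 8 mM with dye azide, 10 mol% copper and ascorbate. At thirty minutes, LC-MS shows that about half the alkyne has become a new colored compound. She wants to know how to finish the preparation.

The product signal grows at a rate set by the available catalyst, so begin with the copper balance:

Available copper = total copper − trapped copper.

For a peptide P in large excess, forming an inactive one-to-one complex with association constant K, this gives:

Available fraction ≈ 1 / (1 + K[P]).

With a metal-binding peptide such as caspofungin, K[P] may remain large even after Boc protection, which is the reason to start with a ligand such as bipyridine. That mechanism is inferred and outcomes vary between laboratories, so check it against actual conversion.

Here the substrate has no cluster of hydroxyls and amides and no coordinating side chains. K[P] should be small, leaving most of the 0.8 mM copper available. Prompt product formation confirms that the catalyst is working.

She should therefore continue without added ligand, keeping air out and sampling again at two hours. Because cycloaddition loses no atoms, the product mass M equals the alkyne mass plus the azide mass, with a protonated ion near M + 1. Once that matches and the alkyne is gone, she can purify on C18.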